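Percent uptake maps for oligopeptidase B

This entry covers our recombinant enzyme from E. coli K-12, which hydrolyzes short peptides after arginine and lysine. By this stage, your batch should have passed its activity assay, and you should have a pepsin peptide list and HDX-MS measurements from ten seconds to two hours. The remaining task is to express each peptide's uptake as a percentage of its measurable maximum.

This batch is an active protease, so it may cut itself while unfolding, despite preferring short substrates. Guanidine alone could leave gaps in the fully deuterated control.

1. Treat folded enzyme with a tight-binding active-site inhibitor, because later damage is irreversible. Try a 13-fold molar excess for 30 minutes at 25 °C. Assay activity, since this dose is provisional.
2. Give a second aliquot solvent only, because a covalent adduct can conceal the catalytic peptide.
3. Hold both in 6 M deuterated guanidine with reductant for three hours at 25 °C. Match the samples' deuterium fraction, quench and analysis so that the correction applies.
4. Compare intensities with the undeuterated reference, since the supporting evidence is qualitative and concerns a related enzyme. Rescue of arginine- or lysine-containing peptides by inhibitor indicates self-cleavage.
5. Divide each peptide's mass gain by its control's gain and multiply by 100. Use the inhibited aliquot for vulnerable peptides and the other for the catalytic peptide, if present. Mark peptides missing from both as uncorrected.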